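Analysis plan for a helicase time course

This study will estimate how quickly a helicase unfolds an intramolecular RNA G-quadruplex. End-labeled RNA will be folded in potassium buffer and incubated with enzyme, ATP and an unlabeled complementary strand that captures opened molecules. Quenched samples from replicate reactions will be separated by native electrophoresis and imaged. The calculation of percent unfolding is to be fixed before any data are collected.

Unfolding will be defined by depletion of the intramolecular band, measured against all RNA in the lane. Product alone is insufficient, because intermolecular quadruplexes yield an identical duplex. For NS3 and a designed short-loop RNA in potassium, considerable duplex accumulates while the intermolecular species declines and the intramolecular species shows no measurable change. Whether other helicases and sequences share that behavior is not established, so these steps will be our default.

1. Reactions with helicase and with trap alone will be sampled on the same schedule, beginning at zero.
2. Protein-free folded RNA and a duplex marker will serve as references for assigning bands.
3. Every RNA species will be integrated and divided by its lane total. Slowly migrating bands will be counted, since excluding them exaggerates the proportion of duplex.
4. Percent net unfolding, expressed as a percentage of total RNA, will be 100 × [I(0) − I(t)], where I is the intramolecular fraction. This is the quantity on which any rate will rest.
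5. That loss will be compared with the trap-only loss, and only the excess will be attributed to the enzyme. Control-subtracted duplex will not be substituted, because it still includes any intermolecular quadruplex that the helicase disrupts.
6. Duplex gain will be calculated as D(end) − D(0), where D is the duplex fraction. If it is reproducibly greater than I(0) − I(end), we will conclude that another species supplies product.
7. If intermolecular material is negligible for the entire reaction, the simpler ratio D/(D + I) will be accepted.

An unchanged band would not exclude opening followed by refolding before capture, so its description will be "no detectable net intramolecular unfolding." We will quote an enzyme-driven rate for the intramolecular fold only when its own band falls further than it does with trap alone.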